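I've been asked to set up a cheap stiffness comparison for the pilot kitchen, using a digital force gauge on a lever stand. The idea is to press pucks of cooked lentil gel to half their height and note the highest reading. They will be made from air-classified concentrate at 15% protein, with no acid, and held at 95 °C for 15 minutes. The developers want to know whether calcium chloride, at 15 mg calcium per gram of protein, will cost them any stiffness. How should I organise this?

I should send matching gels to a rheometer for the stiffness question and use the gauge only for hardness. Pressing a puck to half its height is a large deformation, whichever instrument does it. For lentil gels of this recipe, calcium lowers hardness while G′, the storage modulus at small strain, shows no clear change. The gauge alone would have me announcing a stiffness penalty that I hadn't measured.

So I'll make one mix, add calcium to half, and cook several pucks of each together. Some go under the gauge at a consistent speed. Others go for G′ at 1 rad/s, with the strain confirmed to be in the linear range. I'll halve the remainder and photograph the insides. Holes could be trapped air, though a coarse, brittle gel might look the same, so I won't write off the softness as poor mixing.

If the gauge reads lower and G′ stays level or climbs, my note to the developers will say that calcium costs them hardness, with no measured cost in small-strain stiffness.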